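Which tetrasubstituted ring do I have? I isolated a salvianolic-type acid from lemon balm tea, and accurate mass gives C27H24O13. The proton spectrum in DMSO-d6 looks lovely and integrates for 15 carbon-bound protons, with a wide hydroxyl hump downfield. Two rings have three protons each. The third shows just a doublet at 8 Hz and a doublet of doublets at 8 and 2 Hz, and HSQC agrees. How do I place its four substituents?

It may well have only three. That 2 Hz splitting implies a meta proton you haven't found. These acids can lose aromatic or oxymethine signals to broadening while everything else looks sharp, so 15 is a minimum. The HSQC cross-peak can disappear along with the proton.

Put a few microlitres of D2O into that tube, rerun it and look for peaks that appear as the hydroxyls go. Count even broad singlets, integrating against a sharp one-proton signal. Then work out 24 − observed C–H − exchangeable H, without inventing hydroxyls to reach zero.

If signals or correlations are still absent, run HSQC and HMBC near 328 K and read the carbon shifts off the cross-peaks. Methanol-d4 or acetone-d6 is the fallback. The D2O effect is documented for very few compounds, so overlay your spectra to see whether it helps yours.

Place the substituents once the formula balances and that meta coupling has its partner. Use HMBC for the connections, plus NOESY if nothing correlates across an ether.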